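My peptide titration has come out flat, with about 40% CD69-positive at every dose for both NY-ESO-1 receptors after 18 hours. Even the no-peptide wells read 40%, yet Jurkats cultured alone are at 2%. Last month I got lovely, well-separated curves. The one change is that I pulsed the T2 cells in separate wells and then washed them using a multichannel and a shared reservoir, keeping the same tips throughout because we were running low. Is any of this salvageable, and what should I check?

Most likely you carried peptide between wells on the tips and through the reservoir. These receptors can respond to nanomolar peptide or less, so a trace from the top dose can load every well, including the no-peptide controls. The titration isn't salvageable because you no longer know the doses, and subtracting the 40% won't help. Your lines are probably fine.

Jurkats alone don't tell you whether the T2 cells are stimulating by themselves, so that's the check to run. Put both lines with T2 cells straight from the flask in fresh medium, alongside cleanly pulsed T2 cells and Jurkats alone. If the unpulsed coculture returns to last month's baseline, carryover is the likely answer. If it stays high, suspect peptide in a shared reagent or a change in the T2 culture, and use new medium, a fresh thaw and a mycoplasma test. Receptor-negative Jurkats will help distinguish TCR-dependent activation from something nonspecific.

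You can also check the existing files today. Make sure your gate excludes T2 cells and doublets, since they can add a constant CD69-positive fraction at every dose. Gate on CD3 or your transduction marker, allowing for some CD3 loss on activated cells. If last month's 40% was well below the plateau, this check is particularly worthwhile, as uniform carryover at an intermediate dose is less expected.

For the repeat, pulse for one to two hours at 37°C, using tenfold dilutions from 1 µM down to 1 pM or your previous range. Wash three times, changing tips whenever they touch the wells and never returning used tips to the reservoir. Keep the no-peptide wells on a separate plate and handle them first.

If tips are still scarce, skip the washes and add peptide directly to the coculture, working from lowest to highest dose. Continuous exposure may shift the EC50s from last month's values, but comparing the two receptors on the same plate remains valid.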